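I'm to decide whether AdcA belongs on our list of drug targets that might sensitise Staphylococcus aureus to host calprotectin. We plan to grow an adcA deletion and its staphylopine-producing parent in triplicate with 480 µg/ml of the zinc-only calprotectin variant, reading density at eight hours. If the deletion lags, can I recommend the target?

I'd be judging a natural protein by a version with one activity removed. Whatever that activity normally holds down is then loose, and may change which routes a cell can use.

Here the disabled site leaves manganese and iron free. They probably hinder zinc uptake through staphylopine, pushing the cells onto AdcA. So the deletion can lag with the variant, despite its halved zinc capacity, yet match its parent with native protein. I could end up recommending a target whose loss doesn't sensitise the cells at all.

A lag would show only that AdcA matters in the variant's metal environment. The recommendation needs wild-type calprotectin, at doses running from no inhibition to strong inhibition of the parent. I'll divide each blanked density by that strain's protein-free value to get R, and judge the target on 1 − R(mutant)/R(parent) in that series.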